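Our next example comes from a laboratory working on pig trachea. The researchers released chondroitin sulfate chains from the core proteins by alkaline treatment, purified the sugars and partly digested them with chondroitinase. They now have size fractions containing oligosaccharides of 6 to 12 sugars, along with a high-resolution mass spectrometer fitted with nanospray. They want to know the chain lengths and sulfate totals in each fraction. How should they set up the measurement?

Recall when reaching for negative mode is a mistake. With trimmed glycopeptides, you need to identify a peptide as well as count sulfates. Negative mode sequences that peptide poorly, and switching polarity costs cycle time. Since gentle positive ionization appears to preserve most of the sulfates, one positive run can do both jobs.

But these chains were released from their proteins and purified. There is no peptide to sequence, and none to carry the protons. What remains is a strongly acidic sugar that readily forms anions, so the customary choice of negative mode is correct.

Spray gently and record high-resolution MS1. Read the charge z from the isotope spacing. For a deprotonated ion, add 1.0073 to the monoisotopic m/z and multiply by z to obtain the neutral mass. Allow for sodium adducts and the appropriate end groups, then fit compositions using 379.1115 Da per disaccharide and 79.9568 Da per sulfate. Take the totals from intact ions, and keep the usual watch for source loss by seeing whether softer settings change the distribution. If the researchers later want sulfate positions, negative-mode fragmentation is also where they would begin.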